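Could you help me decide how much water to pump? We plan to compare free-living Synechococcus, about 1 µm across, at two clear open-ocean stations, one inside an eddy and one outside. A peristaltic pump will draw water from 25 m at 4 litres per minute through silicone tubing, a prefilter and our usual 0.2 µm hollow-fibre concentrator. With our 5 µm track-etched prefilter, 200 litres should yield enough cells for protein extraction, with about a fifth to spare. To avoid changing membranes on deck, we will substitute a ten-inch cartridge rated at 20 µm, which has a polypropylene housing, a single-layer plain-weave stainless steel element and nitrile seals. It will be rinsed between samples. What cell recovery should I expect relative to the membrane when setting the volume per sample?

Cells about 1 µm across pass readily through a 5 µm track-etched membrane, so a 20 µm opening should offer no obstacle. The question is whether the cartridge could lose them by some means other than sieving.

A wound or melt-blown cartridge can trap particles far smaller than its rating within its depth. This element, however, is a single layer of woven steel with open, straight-through apertures and little surface for adhesion. Accumulated material could form a finer filter, but that is unlikely in clear oceanic water with a ten-inch element rinsed between samples, and the 5 µm membrane would clog sooner.

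Retention in the housing is also minor, since it holds roughly a litre against the 200 pumped. Steel and nitrile can affect sensitive phytoplankton during incubations, but at 4 litres per minute, that litre is replaced in about a quarter of a minute, too briefly for appreciable cell loss to be plausible. The pump, tubing and concentrator are unchanged, so their losses are already in the original estimate.

The coarser mesh will admit more organisms between 5 and 20 µm. These may add other protein to the extract, but they do not reduce the number of Synechococcus collected, and in clear water they are unlikely to foul the concentrator or graze a significant share during pumping.

Expect essentially the same recovery as with the membrane, about 100% in relative terms, and keep the volume at 200 litres per sample, which takes 200 ÷ 4 = 50 minutes. Confidence is high that the substitution needs no extra volume and leaves the existing margin intact.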